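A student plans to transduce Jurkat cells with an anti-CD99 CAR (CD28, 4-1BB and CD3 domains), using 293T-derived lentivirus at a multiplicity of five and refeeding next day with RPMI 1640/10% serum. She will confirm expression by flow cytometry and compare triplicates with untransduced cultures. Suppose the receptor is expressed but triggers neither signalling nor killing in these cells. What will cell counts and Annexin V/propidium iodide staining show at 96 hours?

Jurkat cells express CD99, so a functional anti-CD99 CAR could cause activation-induced death or killing between neighbours. With signalling and killing both absent by assumption, any difference from untransduced cultures would have to come from the transduction procedure or the burden of expression.

The main candidate is toxicity from the lentiviral preparation, since the untransduced control never encounters vector particles, producer-cell medium or integration. To mimic CAR-directed killing, this would have to cause sustained arrest or substantial death still visible four days later. Jurkat cells, however, are readily transduced and generally tolerate a multiplicity of five well. The vector does not replicate, and refeeding the next day limits exposure and leaves about three days for recovery. With a doubling time of roughly a day, even a six-hour pause would lower the final count by only about 15%, with little lasting Annexin V signal. An unusually toxic preparation could do more, but nothing here suggests one. Making an inert receptor should likewise impose only a small burden.

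At 96 hours, the transduced and untransduced cultures should therefore look much alike. Both should have expanded several-fold, roughly eight- to sixteenfold if density permits, with at most a modest shortfall after transduction. Most cells, roughly 90% or more in healthy cultures, should be negative for both Annexin V and propidium iodide, with similar small apoptotic and dead fractions. An irrelevant-CAR control would help attribute any positive result, but transduction alone is unlikely to produce marked arrest or death here.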